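Dear colleague,

Read hastily, a failed rescue by a "transfer-deficient" ATG2A mutant proves that cells need this protein to move lipids between membranes. But ATG2A also holds those membranes together, and limited evidence suggests that such mutants can do that poorly too.

Similarly, removing GFP's lysines to protect it from disposal when it stalls on yeast ribosomes leaves a protein that accumulates poorly, possibly through misfolding. Each mutant is known by its intended change and carries another.

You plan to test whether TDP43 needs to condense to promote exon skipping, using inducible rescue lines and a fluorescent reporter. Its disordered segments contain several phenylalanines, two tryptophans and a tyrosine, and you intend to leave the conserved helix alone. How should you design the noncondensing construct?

You too must remove one activity from a region with several, where shared residues can make one loss masquerade as another. Condensation is your lipid transfer, and the tryptophans' contribution to splicing is your tethering. Replacing every aromatic would remove both and exaggerate the need for condensation.

Happily, yours are largely separable. Losing the tryptophans impairs splicing even with the helix intact and droplets present, while changing only phenylalanines to serine prevents condensation and barely reduces splicing. Make that smaller substitution, keeping everything else. Confirm that it stays diffuse at nuclear concentrations where wild type condenses, then compare skipping at matched expression, including on endogenous targets.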